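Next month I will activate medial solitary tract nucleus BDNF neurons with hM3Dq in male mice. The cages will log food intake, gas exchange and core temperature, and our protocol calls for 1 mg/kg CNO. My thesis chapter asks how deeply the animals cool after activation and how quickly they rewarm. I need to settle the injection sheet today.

The traces from these mice depend on how much CNO they receive. In males at 22 °C, 0.03 mg/kg lowers eating and respiratory exchange ratio without detectably changing overall expenditure or temperature. Near 1 mg/kg, those last two fall as well.

When would that trouble me? It would matter if I wanted to claim a specific effect on appetite or fuel use, since general suppression might contribute to either. I would then need an effective dose that left the mice warm and their expenditure normal.

But my chapter is about cooling and rewarming. A dose that spared temperature would remove the very response I want to measure. Whether cooling comes before the reduced eating or follows from it, the high dose suits my question. I can report intake alongside temperature as part of the whole response.

I'll write 1 mg/kg on the sheet, with our usual saline sessions and receptor-negative littermates, and record until temperature has returned to baseline.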